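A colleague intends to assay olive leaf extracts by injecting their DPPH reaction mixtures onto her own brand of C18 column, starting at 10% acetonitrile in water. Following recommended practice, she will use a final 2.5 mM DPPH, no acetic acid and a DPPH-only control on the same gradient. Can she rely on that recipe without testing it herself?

Detected radical equals injected radical minus loss during the run. Water-rich, unbuffered gradients convert radical to DPPH-H, sometimes completely at 1 mM. The radical/DPPH-H ratio rises with concentration and then flattens, probably because excess DPPH swamps a limited loss. Her recipe assumes flattening near 2 mM, as on Zorbax Eclipse XDB-C18, so her column needs checking.

She should inject DPPH alone under her gradient and isocratic 60% acetonitrile. Similar radical areas and ratios justify keeping 2.5 mM. Given less radical and more DPPH-H under the gradient, she should seek her own plateau, starting with 0.5–2.5 mM, and try working on it.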